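When does a helpful ingredient stop helping? Biologists routinely free cell nuclei with detergent, but frozen shrimp digestive gland releases its nuclei just by thawing in buffer. Detergent can then ruin the harvest, probably by attacking nuclei that are already exposed.

Materials scientists meet a similar reversal when dispersing polymer solution in water to make porous particles. Pores grow with the amount of solution, then dwindle, possibly because slower hardening lets the pore-forming ingredient leak away. In both crafts, an addition has a second effect that can outweigh its first.

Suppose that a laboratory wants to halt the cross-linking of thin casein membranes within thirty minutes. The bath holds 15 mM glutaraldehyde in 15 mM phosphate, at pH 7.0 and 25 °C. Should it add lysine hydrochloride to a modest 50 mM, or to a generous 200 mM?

Generosity again supplies something besides the intended help, and so may backfire. The extra here is chloride, and salt appears to slow the reaction, so the larger dose could leave membranes more cross-linked than intended. Unlike the detergent, though, lysine cannot be omitted.

Start with 50 mM. It forms coloured product fastest under these conditions, while 200 mM is slower even than 20 mM. Confirm this across 20–200 mM, with a control of 50 mM plus 150 mM NaCl to see whether salt reproduces the delay. Rank doses by early absorbance at 437 nm, separately from the final colour. Colour is only a proxy, and reaches about three quarters of completion in thirty minutes, so wash afterwards.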